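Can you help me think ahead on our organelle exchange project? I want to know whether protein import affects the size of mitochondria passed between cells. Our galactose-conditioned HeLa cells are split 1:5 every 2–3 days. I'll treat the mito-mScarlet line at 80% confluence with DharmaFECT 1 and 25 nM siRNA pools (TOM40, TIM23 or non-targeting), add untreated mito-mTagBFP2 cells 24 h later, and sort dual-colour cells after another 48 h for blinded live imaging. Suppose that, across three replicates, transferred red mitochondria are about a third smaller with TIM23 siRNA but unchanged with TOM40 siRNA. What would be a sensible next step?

The first thing to consider is whether the knockdown lasts long enough, since fading silencing could hide a TOM40 effect. Your split ratio implies a doubling time of roughly a day, and you image 72 h after transfection. That allows only about three divisions, and fewer if the cells are crowded. In HeLa cells, siRNA commonly gives its strongest protein depletion at around 48–96 h, with recovery coming later. Your co-culture falls in a good window, and the TIM23 phenotype appears on the same schedule. Knockdown wearing off is an unlikely explanation, so I would keep the timing.

The contrast is biologically plausible. TOM40 forms the general entry pore in the outer membrane, while TIM23 carries presequence proteins across the inner membrane. Partial depletion need not limit them equally, because spare TOM capacity may sustain import. Smaller mitochondria could therefore reflect a stronger import defect with TIM23 loss, or a more specific effect on the inner membrane that promotes fragmentation. Measuring import itself will help separate these possibilities.

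The sensible next step is to confirm the TIM23 result with two individual siRNAs or an siRNA-resistant rescue, and to compare protein depletion, precursor import and membrane potential across your three conditions at 72 h. Measure mitochondrial size in the red donor cells in the same experiment. That will tell you whether TIM23 loss makes mitochondria smaller before they leave, or whether the difference arises during or after transfer.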